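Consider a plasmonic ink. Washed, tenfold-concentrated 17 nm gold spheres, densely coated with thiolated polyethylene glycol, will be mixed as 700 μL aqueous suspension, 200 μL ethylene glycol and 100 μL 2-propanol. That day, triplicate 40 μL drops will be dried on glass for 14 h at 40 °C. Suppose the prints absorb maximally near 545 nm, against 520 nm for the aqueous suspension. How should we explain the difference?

Let's follow the gold from the tube to the spectrum. In water, the spheres are far apart and absorb at 520 nm. Adding glycol and 2-propanol should leave them dispersed, since the anchored PEG remains solvated and washing has removed most salt. On the glass, the alcohol and water leave first, concentrating the particles in about 8 μL of glycol. That evaporates slowly, and some may well remain after 14 hours at 40 °C.

Could we just be seeing isolated spheres in leftover glycol? The refractive index would rise from 1.33 to about 1.43, or somewhat higher for PEG and glass. Spheres this small shift by roughly 50 to 100 nm per index unit, so we get about 5 to 12 nm. To explain all 25 nm we would need an index of around 1.6 or more, which nothing here supplies. The surroundings contribute, but we need something else too.

The gold cannot evaporate, so as the liquid goes, the particles crowd together, often at the rim. Their PEG shells lose solvent and contract, leaving cores separated by several nanometres, depending on chain length. That is close enough for the plasmons of 17 nm spheres to couple moderately and shift further to the red. Our spectrum averages over whichever crowded and sparse regions the beam crosses.

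Could the cores instead have touched or fused? Extensive contact would typically give a broad band or shoulder beyond 600 nm, and a dense thiol-bound coat should prevent it at 40 °C. A maximum at 545 nm argues against that being the main fate.

We should therefore explain the shift as plasmon coupling between closely packed but still PEG-separated spheres, with a contribution from the higher refractive index of PEG, glass and any retained glycol. If we redisperse a print in water, we expect the peak to return to near 520 nm.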